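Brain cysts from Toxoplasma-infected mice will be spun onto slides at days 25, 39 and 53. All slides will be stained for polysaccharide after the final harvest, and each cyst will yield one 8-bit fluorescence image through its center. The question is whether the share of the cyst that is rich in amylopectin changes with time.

Start from what sets a pixel's brightness. As a rough model, I = B + kA, where B is background, A is local amylopectin, and k reflects preservation, periodic acid–Schiff staining and exposure. A pixel passes a threshold T only when A exceeds (T − B)/k. Lowering k therefore makes an unchanged cyst appear poorer in amylopectin.

It follows that k should be both high and constant. Fixing and storing in methanol at −20 °C lowers it, for unknown reasons, although relative trends survive. The expected benefit, protection against leaching, hardly applies to a water-insoluble granule. So fix each harvest for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and hold it in PBS at 4 °C.

To keep k constant, stain everything together and use one nonsaturating exposure. For about 30 random cysts per harvest, calculate the pixels in each fixed intensity bin divided by total cyst pixels.

Whether k drifts over four weeks in buffer is unknown. Check by giving slides from one preparation short and long storage.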